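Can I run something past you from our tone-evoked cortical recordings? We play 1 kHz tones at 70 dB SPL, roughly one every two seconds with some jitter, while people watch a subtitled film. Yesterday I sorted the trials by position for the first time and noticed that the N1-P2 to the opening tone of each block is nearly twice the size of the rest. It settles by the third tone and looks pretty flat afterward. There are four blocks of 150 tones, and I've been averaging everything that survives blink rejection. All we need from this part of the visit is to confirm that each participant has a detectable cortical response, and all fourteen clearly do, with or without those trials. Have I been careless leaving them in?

No, leaving them in is fine. Your question is whether each participant has a detectable cortical response, and all fourteen do either way.

What you found is normal adaptation. The N1-P2 takes ten seconds or more to recover fully, so the first tone after a break gets a rested response, often with some added orienting. A drop over the next tone or two, followed by a plateau, is just what you'd expect at your rate.

Those trials also carry very little weight:

- Opening tones make up 4 of your 600 trials, so at twice the size they raise the average amplitude by about 0.7%.
- Even if the second tones were equally large, the increase would be only about 1.3%, and ordinary blink rejection would barely change that.

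I'd keep the pipeline and the existing averages. For the methods, you could write, "All artifact-free trials were averaged, and responses remained detectable in every participant when block-initial trials were excluded."

If you later compare amplitudes across conditions with much shorter or unequal blocks, decide in advance to drop the first two tones of each, since they could then bias the comparison. For this check, you can carry on as you are.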